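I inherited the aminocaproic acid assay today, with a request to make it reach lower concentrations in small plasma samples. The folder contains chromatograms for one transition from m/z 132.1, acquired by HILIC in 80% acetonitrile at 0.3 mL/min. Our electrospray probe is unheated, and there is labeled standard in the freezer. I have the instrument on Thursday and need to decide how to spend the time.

My instinct is to add nebulizing gas, but what would that one transition tell me? A weak peak could mean few ions, or plenty of ions at another mass. With this probe and solvent, extra gas and fast LC flow can drive almost everything into [M+ACN+H]⁺. I could raise total signal while erasing 132.1.

So I need on-column full scans first, logging 132.1 and 173.1 as I vary each flow. I will try maximum drying, without counting on it to break up the adduct. Adding much more water would sacrifice retention.

If 173.1 stays on top, I will fragment it, choose products of the analyte's skeleton over simple solvent loss, and calibrate against the labeled standard's adduct at fixed settings. My fallback is 132.1 with both flows reduced.

A roughly sixfold lower quantification limit is plausible for tranexamic acid, but the evidence does not extend to my compound. I will compare both precursors in plasma and require accuracy within ±20% and a CV no greater than 20% at my lowest calibrator.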